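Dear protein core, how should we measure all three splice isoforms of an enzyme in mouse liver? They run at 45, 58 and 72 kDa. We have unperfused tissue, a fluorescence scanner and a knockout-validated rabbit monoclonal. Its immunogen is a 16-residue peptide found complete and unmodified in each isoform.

Blood immunoglobulin often troubles mouse tissue blots, but your rabbit primary lets you use a cross-adsorbed anti-rabbit secondary.

You are asking one reagent to see several forms, which fails when some lack the feature it recognises. A silver-development stain can miss metal in brain, probably because it reveals only certain chemical forms. Likewise, the nominally anti-hemopexin antibody 14A3D2 sees Drosophila Mmp1 PF and PC but misses PJ, probably because its epitope lies in a spliced tail.

Comparing each protein with the entire immunogen is what predicts such gaps, and yours has none, since every isoform carries all 16 residues. Run an ordinary denaturing western with your monoclonal, stay within the linear range, normalise to total protein and quantify the three bands.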